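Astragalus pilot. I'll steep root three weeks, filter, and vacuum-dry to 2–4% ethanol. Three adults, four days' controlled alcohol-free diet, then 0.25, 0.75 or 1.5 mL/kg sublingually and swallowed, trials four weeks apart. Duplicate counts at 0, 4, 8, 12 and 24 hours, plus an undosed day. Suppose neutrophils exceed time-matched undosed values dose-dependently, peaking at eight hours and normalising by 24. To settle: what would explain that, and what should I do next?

Steeping extracts the root's soluble constituents, and vacuum drying removes most of the ethanol. Blood neutrophil counts can rise within hours as cells leave vessel walls or marrow reserves, whereas making new ones takes days. The time-matched undosed day accounts for the ordinary daily rhythm.

Could the remaining ethanol be responsible, since it rises with dose too? For a 70 kg adult, the top dose is 105 mL, containing roughly 2–3 g of ethanol, or about a quarter of a drink at most. That would give blood alcohol below roughly 0.01%, cleared in about an hour, which is far too little to plausibly drive a neutrophil peak at eight hours.

The best explanation is therefore that the extract transiently mobilises existing neutrophils. The dose dependence and return to baseline both fit, although three people make this a preliminary finding about counts. Next I'll run a larger, ethically approved, randomised and blinded crossover against a taste-matched placebo, with extra samples around eight hours and band counts to help distinguish marrow release from demargination.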